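The zebrafish reporter fgf13a:EGFP is meant to show where the heartbeat starts, by making pacemaker cells glow. It also faintly marks the heart's outer covering. In certain mutants, covering cells accumulate and imitate an expanded pacemaker that isn't there. A signal's meaning depends on what else in the scene can produce it, and only an independent identifier can separate the contributors.

That matters well beyond embryos.

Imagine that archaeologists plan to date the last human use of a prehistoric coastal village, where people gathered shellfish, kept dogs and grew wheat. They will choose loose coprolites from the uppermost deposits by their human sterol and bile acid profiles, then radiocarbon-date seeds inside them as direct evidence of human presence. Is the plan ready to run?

Here the glow is chemical, and the second contributor may be canine. Coprolites with human-type lipids can hold abundant dog DNA, although examples are few and the proposed explanation, shared meals or faeces eating, is untested. A dog visiting from a nearby settlement could thus make an abandoned village seem inhabited for longer.

The plan needs a host check first, since lipids cannot settle the producer where dogs lived. Every piece chosen for dating, however human it looks, should supply about 0.25 g of interior material for shotgun sequencing. Dog and human reads should be checked for ancient damage and compared with blanks and sediment. If dog DNA dominates, the date should be reported as belonging to a possibly canine specimen.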